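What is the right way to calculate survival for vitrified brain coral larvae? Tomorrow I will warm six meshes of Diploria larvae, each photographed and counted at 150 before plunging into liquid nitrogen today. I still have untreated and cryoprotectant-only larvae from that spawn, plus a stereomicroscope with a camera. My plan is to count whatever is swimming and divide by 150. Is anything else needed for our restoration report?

Measure the volumes of your swimmers against untreated larvae before calling each one a survivor. Vitrified larvae can apparently crack into pieces that look and swim like smaller larvae, so one animal may enter your count several times. Recovery could be overstated two- or threefold. You could easily miss this by eye, since a body with a third of the volume keeps about 70% of the length.

1. Keep your precooling count of 150 as N. Match both control groups to the warmed larvae in developmental age, because volume changes as they develop.

2. Film the dishes 24 hours after warming, as early swimmers may die overnight.

3. Let S be the number of normally shaped bodies travelling forward. Leave out spinners, irregular pieces and stationary bodies, even if their cilia beat.

4. Photograph about 100 randomly chosen swimmers per group with a stage micrometer. Put each in at most 1 µl of seawater, in a 2 mm hole punched through two layers of electrical tape on a slide. Flatten the meniscus so it does not magnify.

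5. Fit ellipses and calculate V = (4/3)πb²c, with b half the major axis and c half the minor.

6. Compare histograms and medians. Much smaller warmed swimmers suggest fragmentation, particularly if bodies exceed 150. Fewer bodies do not exclude it, because deaths offset splitting. The cryoprotectant-only group shows whether exposure alone causes shrinkage.

7. Report 100 × S/N with the treated-to-control median volume ratio. If size has fallen, call it swimmer yield, an upper bound on whole-larva survival.

You can also estimate tissue recovery by multiplying that yield by the ratio of mean volumes, although this is unvalidated. The size evidence is limited to one species, so let your own histograms decide. Small swimmers may still help restoration, but test their settlement separately.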